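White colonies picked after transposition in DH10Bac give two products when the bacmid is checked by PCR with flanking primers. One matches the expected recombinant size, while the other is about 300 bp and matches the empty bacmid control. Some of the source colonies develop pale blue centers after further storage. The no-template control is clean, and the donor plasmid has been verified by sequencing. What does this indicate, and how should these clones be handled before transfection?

The colonies almost certainly contain a mixture of recombinant and empty bacmid. The 300 bp product comes from an unoccupied attachment site, and the blue centers support the presence of intact lacZα. This commonly happens when transposition occurs after a colony starts growing, or when neighboring cells are picked with it. Purify the clones before transfection, because empty virus can take over during amplification and reduce expression.

Restreak two or three candidates on fresh LB plates containing 50 µg/mL kanamycin, 7 µg/mL gentamicin, 10 µg/mL tetracycline, 100 µg/mL Bluo-gal and 40 µg/mL IPTG. Allow a full 48 hours at 37 °C, with another night at 4 °C if the color is ambiguous. Pick large, isolated, completely white colonies and repeat the flanking PCR alongside the empty control.

Keep clones that give only the recombinant band, save glycerol stocks and prepare fresh bacmid from them. The short product amplifies preferentially, so its brightness overstates the amount of empty bacmid. A PCR with one gene-specific primer confirms insertion but cannot establish purity.

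If the small band survives two rounds of streaking, repeat the transposition with fresh plates and at least four hours of recovery. Any virus already made from mixed DNA is best remade or plaque purified.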